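How much does a negative really exclude? I've been reading about heparan sulfate, a cell-surface sugar whose 3-O-sulfate groups are often detected by antithrombin binding. Deleting one enzyme can abolish binding while most of those groups remain, because antithrombin recognises only certain arrangements.

Scabies microscopy has a similar gap. Readers look for mites, eggs and fecal pellets, but scraping cuts up mites and hatching breaks shells. Slides bearing only fragments can be called negative. Both methods define the target more narrowly than it occurs.

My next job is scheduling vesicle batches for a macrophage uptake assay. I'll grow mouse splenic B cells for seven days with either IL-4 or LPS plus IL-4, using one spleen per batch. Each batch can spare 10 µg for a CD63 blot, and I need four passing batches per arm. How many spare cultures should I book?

My pass rate would depend on one protein appearing in two kinds of preparation. CD63 is my antithrombin, and an IL-4 batch could be the slide full of unrecorded fragments. I'd keep replacing usable batches, and any that passed might be atypical. Unlike those cases, this one has no known explanation, so I have to take the marker pattern as an observed fact.

IL-4-only vesicles at day seven blot reliably for CD9, but not for CD63 or CD81. LPS makes CD81 strong, whereas CD63 needs both stimuli to become strong. I'll therefore qualify both arms with CD9, at 10 µg in non-reducing buffer. Passing will mean CD9 above processed cell-free medium, with the debris marker calnexin visible only in cell lysate. I'll pilot each arm that way before booking spares.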